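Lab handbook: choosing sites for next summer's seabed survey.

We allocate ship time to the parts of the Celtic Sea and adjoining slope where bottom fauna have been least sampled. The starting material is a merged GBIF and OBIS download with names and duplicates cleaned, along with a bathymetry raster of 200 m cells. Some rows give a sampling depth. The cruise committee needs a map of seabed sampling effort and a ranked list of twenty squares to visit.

The ranking depends on which records count as seabed samples. Deleting everything deeper than its raster cell can remove about half of the records with a depth, largely on the shelf, and could send the ship to well-sampled ground.

1. Divide the area at the 500 m contour. Exclude records that claim more than 500 m but plot on the shallow side. This catches gross contradictions, probably well under 1% of records with a depth, but misses errors within a zone.
2. Give depthless records a zone from their coordinates, and mark them. They still count toward overall coverage and richness.
3. For the rest, calculate d = sampling depth − seafloor depth, both positive downward. Choose a tolerance t from the reported depth accuracy. Label d < −t planktonic, |d| ≤ t benthic, and d > t below the seafloor. Tally coastal records lacking a cell separately, since they cannot be tested.
4. Try a random subset before promising a map. Experience differs between labs, so our loss may be far from half.
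5. Keep below-seafloor records on file, but out of the habitat split. Bottom samples sit at the cutoff, where slight errors could reject good data. Perhaps only one survivor in twenty will be benthic.
6. Map the flags and tabulate them by source, station, decade and zone. Small d values suggest resolution mismatch, while large or constant ones suggest faulty metadata.
7. Repeat with several values of t, and see where known bottom dwellers land, because the labels describe only position. Do not assume that widening t will restore most records.
8. Rank squares by benthic effort, showing the flagged count beside each. Investigate apparently empty squares with many flags before allocating ship time.
9. Give the committee the contour and cell results separately, because one total would hide which check created the gaps.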